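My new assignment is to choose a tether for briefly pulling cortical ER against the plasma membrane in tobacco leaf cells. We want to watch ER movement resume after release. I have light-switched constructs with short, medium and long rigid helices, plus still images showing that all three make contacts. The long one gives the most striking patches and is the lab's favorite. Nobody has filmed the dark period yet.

I will start with the short helix, because this job depends on release. Although concentration arguments suggest that short tethers hold longest, longer rigid spacers make contacts that assemble faster, grow bigger, fade more slowly and leave more behind. That comes from mammalian cells, so I need to check it in leaves. At matched expression and light, I will fit dark-period contact area to P + (A_peak − P)exp(−kt), with P free, and choose by the half-time, ln2/k, and how close P lies to the prestimulus baseline.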